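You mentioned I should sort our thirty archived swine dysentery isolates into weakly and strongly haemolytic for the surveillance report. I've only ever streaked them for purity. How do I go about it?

I'd score them on sheep blood agar beside known controls, which is only a small step beyond your purity streaks, then confirm any weak ones in broth. Use a strong B. hyodysenteriae control, such as B204 or B78, and a weak control, such as B. innocens, in every run.

Revive the isolates from the earliest stocks and subculture once so that they are growing well. Check purity by phase contrast and confirm the species by PCR or nox sequencing if that hasn't been done. Archives can contain other Brachyspira, and B. hyodysenteriae itself can be weakly haemolytic.

Use one batch of trypticase soy agar with 5% sheep blood, poured to an even depth of about 4 mm. Streak a similar amount of each isolate onto its own plate, since they spread, and make a few small cuts in the inoculated agar. Haemolysis is enhanced around the cuts in strong strains, which is known as the ring phenomenon. Incubate anaerobically at your usual temperature, between 37 and 42 °C, and read at three to four days and again at about six.

Read against a light. Strong isolates give clear, sharply defined zones that you can read print through, while weak ones give faint, hazy clearing with little enhancement at the cuts. Growth is often just a thin film, so confirm that there are plenty of spirochaetes before calling anything weak. Test each isolate twice from separate cultures, ideally with a colleague scoring blind, and repeat any run in which the controls misbehave. Batches of ten keep the time in air short.

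For weak or borderline isolates, or if the report needs numbers, incubate broth supernatants with washed sheep red cells, spin, and read released haemoglobin at 540 nm against sterile broth and detergent controls. Harvest isolates and control strains at both OD600 0.25 and about 0.55, because a strain can look weak on agar and at low density yet be fully haemolytic in denser culture. The 0.55 is only a working value, so sample later if activity is still rising. Call an isolate weak only if it stays clearly below the strong control at each density, and list any that catch up as strong but density dependent.

Record the medium, temperature and reading day with a backlit photograph, and report anything still ambiguous as indeterminate. If you only run plates, label the results as haemolysis on agar.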